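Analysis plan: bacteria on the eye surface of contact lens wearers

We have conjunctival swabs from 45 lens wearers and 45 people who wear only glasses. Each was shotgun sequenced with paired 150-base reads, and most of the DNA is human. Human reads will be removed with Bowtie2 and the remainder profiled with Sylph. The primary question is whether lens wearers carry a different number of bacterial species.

Host filter stringency will be treated as a factor in the primary analysis. In host-rich samples, very sensitive local alignment of unpaired mates can lower Sylph richness by about two-thirds. Scarce species go first, so similar abundance profiles will not be accepted as evidence that counts are stable. That rough size comes from nasal material and must be measured afresh for the eye.

Input reads will stay under controlled access. Every library will be filtered against T2T-CHM13 in two ways: with default end-to-end alignment, and with `--very-sensitive-local` on unpaired mates. Pairs in which both mates survive will be profiled with identical Sylph settings. For each swab, we will calculate fractional loss as 1 − (sensitive count / default count).

The lens effect will be estimated under each filter and called robust only if the conclusions agree. Both counts will be reported, because stringent filtering may discard real bacterial reads or eliminate false calls supported by human reads. For key species that vanish, we will align the discarded reads to bacterial and human genomes to see which fits better.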